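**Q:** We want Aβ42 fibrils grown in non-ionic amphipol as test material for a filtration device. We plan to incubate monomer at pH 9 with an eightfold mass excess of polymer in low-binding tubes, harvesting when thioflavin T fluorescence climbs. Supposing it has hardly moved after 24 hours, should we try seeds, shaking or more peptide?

**Best answer:** Your harvest depends on a probe reaching a surface that something else in the tube could occupy. Whenever such a surface is covered, plentiful material registers as scarce. Huntingtin clumps, for example, can look hollow with one antibody while another fills them, probably because the first one's site is less available inside.

Your probe is the dye, and the possible cover is amphipol. You could end up discarding a good batch, or forcing a reaction that has already worked.

Monomeric Aβ42 in this mixture can make abundant fibrils with barely any fluorescence, possibly because polymer coats them. So try negative-stain electron microscopy first. Dilute to about 15 µM, adsorb for one minute on glow-discharged carbon grids and stain with 0.75% uranyl formate. Compare several fields with a polymer-free sample of the same age, and change the recipe only if fibrils really are sparse.

Keep starting from monomer, too. The same polymer keeps oligomers preformed in detergent fibril-free, and the dye would hardly register the difference.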